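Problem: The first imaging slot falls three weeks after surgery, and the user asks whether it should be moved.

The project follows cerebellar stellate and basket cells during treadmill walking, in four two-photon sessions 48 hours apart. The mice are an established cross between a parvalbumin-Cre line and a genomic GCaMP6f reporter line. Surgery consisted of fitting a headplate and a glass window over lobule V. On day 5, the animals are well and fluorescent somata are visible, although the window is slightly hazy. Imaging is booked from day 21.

Keep the booking, and use the three weeks for healing and training as usual.

An early deadline arises when these interneurons lie near a local injection of AAV expressing D3cpv directly from the synapsin promoter. Such cells become bright by days 3–4, but may stay usable only until about day 6, or about day 12 with mannitol pretreatment. Their axons bleb and the cells then die, so that preparation must be scheduled backward from the expected damage.

Here the indicator comes from a genomic reporter, and no virus was injected. The cells were already expressing it before surgery, and fitting the window did not start a rapid buildup of indicator. Fluorescence on day 5 is simply what this cross should show. Moving the sessions forward would mean imaging less practiced animals through a hazier window for no benefit.

Proceed as follows.

1. Complete the normal postoperative care, monitoring weight, behavior and the wound. There is no virus to disperse, so do not add mannitol for that purpose.
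2. Begin handling and treadmill familiarization once each mouse has recovered. Lengthen head fixation gradually during the second and third weeks.
3. Inspect the window at about day 14. Mild early haze often clears, but persistent clouding, bone regrowth or signs of infection need attention.
4. At about day 19, choose the fields and save a vessel map and reference stack for each one.
5. Record on days 21, 23, 25 and 27, using the lowest laser power that gives an adequate signal.
6. Match each field to its reference stack at every session, and make the routine checks for motion, bleaching and cell appearance.

If a mouse needs a few more days of training, shift its whole series later while the window remains clear.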